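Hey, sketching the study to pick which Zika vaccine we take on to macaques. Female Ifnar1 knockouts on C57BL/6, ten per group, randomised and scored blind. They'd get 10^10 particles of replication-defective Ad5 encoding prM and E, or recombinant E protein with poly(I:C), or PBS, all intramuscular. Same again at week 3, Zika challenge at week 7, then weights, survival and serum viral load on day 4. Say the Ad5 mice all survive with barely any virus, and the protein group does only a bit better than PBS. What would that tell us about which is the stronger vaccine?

Poly(I:C) works as an adjuvant largely by triggering type I interferon through TLR3 and MDA5. That interferon then matures dendritic cells and supports antibody and T-cell responses. Recombinant E is weakly immunogenic alone, so it leans heavily on this help. Ad5 makes its antigen inside cells and depends much less on interferon, whose absence can even prolong expression.

So I'd ask whether the knockout handicaps both vaccines equally, and it doesn't. You've disabled much of the protein arm's adjuvant while leaving Ad5 effective, which pushes towards exactly the gap you describe. The result would show that Ad5 protects these mice, but it wouldn't tell you which vaccine is stronger in macaques with intact interferon signalling. Randomising and blinding can't remove that bias.

I'd vaccinate wild-type C57BL/6 mice, measure neutralising titres, and give an IFNAR1-blocking antibody just before challenge with a suitably mouse-adapted strain. Both vaccines then get to prime normally. I wouldn't drop the protein candidate before seeing that comparison.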